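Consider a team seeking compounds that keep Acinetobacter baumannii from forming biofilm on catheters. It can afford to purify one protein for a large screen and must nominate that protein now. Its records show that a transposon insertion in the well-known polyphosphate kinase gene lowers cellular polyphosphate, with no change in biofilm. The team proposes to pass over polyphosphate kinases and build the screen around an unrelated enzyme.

The nomination depends on knowing which protein controls biofilm, and one knockout cannot settle that. Depletion identifies a contributor to the bulk pool, while a minor contributor may control the behavior. This species has two PPK1s and a PPK2. Losing PPK1B lowers polyphosphate but spares biofilm, whereas losing the less active PPK1A does the reverse. The team could therefore abandon a useful target.

First, search the working strain's genome by protein similarity, list every family making polyphosphate, and locate the existing insertion. Gene names are an unreliable inventory.

Second, test a mutant of each copy, measuring polyphosphate and biofilm separately. This step matters most, and mutants with normal polyphosphate must stay in. If no single mutant has a phenotype, test a combined mutant.

Third, match phase variant and passage history. Use translucent cells for biofilm and opaque cells for motility, and compare fresh with passaged cultures.

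Fourth, treat every strain with vehicle or an inhibitor verified against each purified isoform. Gallein inhibits all three enzymes. Use dose-response and growth curves to choose a concentration that spares growth.

Fifth, fit a two-way ANOVA, biofilm = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent and show no further reduction on treatment. Make sure it is not merely at the assay's floor. A mutant that still responds points to another target, possibly the remaining paralog.

Sixth, confirm by complementation or an independent allele, and nominate that isoform for that endpoint. Reject the family only once all its copies are covered.

The evidence is narrow, the mechanism is unknown, and results differ between laboratories, so verify the pattern in your own strain. Duplicate PPK1s appear rare, and phenotypes in other species generally follow polyphosphate levels. Performance on catheters requires separate testing.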